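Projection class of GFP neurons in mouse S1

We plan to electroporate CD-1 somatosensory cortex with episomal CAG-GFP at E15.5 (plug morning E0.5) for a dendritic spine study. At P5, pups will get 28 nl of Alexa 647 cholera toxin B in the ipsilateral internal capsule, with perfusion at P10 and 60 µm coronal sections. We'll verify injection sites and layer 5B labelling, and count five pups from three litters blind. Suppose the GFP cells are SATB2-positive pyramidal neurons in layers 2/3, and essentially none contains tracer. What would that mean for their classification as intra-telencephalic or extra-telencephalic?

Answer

The classification turns on whether an empty cell really lacks an axon at the injection site, so start with the ways tracing could miss one. Cholera toxin B enters intact fibres of passage less readily than terminals, and 28 nl is a small deposit. However, you are checking both placement and layer 5B labelling. Plentiful labelled 5B neurons directly beneath the GFP patch would show that descending axons from that piece of cortex took up tracer and transported it.

Timing could matter if the relevant axons had not yet arrived. Extra-telencephalic axons pass through the internal capsule before birth, and five days is ample for retrograde transport in a pup. Upper-layer neurons are younger, but by P5 their main axons are already crossing the callosum, and there is no good reason to expect a later wave to the brainstem. Injecting early also makes it unlikely that pruning has hidden a descending branch.

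SATB2 alone would be insufficient, since some deep-layer neurons that project subcortically also express it. Here it accompanies pyramidal morphology, a layer 2/3 position and electroporation at E15.5, when progenitors are producing upper-layer neurons. The episomal plasmid dilutes with further divisions, favouring that cohort, and GFP alone should not redirect its fate. Everything points the same way.

The remaining complication is that intra-telencephalic neurons can innervate the striatum, which borders your target. Spill there could label some of them, but that would add double-positive cells and could not explain their absence. By the same logic, an occasional labelled GFP cell would not overturn the population result.

I would classify these as layer 2/3 intra-telencephalic neurons, with high confidence. That class includes both callosal and ipsilaterally projecting cells, so you need not establish their exact targets to use the name. The outcome you describe is the expected one, your controls make the negative meaningful, and you can proceed with the spine study as planned.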